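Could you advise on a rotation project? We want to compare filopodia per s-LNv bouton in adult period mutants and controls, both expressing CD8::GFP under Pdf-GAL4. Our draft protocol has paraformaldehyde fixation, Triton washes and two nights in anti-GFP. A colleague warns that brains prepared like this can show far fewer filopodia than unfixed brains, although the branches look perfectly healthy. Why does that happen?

Your colleague is right that many filopodia can vanish from an otherwise well-preserved arbor. Most likely the preparation is responsible, but whether the damage comes with the fixative or later is unsettled. Such slender structures may not withstand the treatment, or they may persist after detergent has taken away their label. It is also conceivable that dissection or CD8::GFP provokes some of the ones in unfixed brains.

Keep your membrane reporter, since a cytoplasmic one can overlook filopodia even in living neurons. Dissect each brain without fixative, mount it in saline and record the GFP's own fluorescence straight away. Give mutants and controls the same interval between dissection and imaging.

To locate the loss, photograph a set of terminals alive, again after fixation alone, and again after detergent and antibodies. Hold other brains unfixed in saline for matching times, and score everything blind. The stage at which counts fall is the one to avoid, while a climb in saline would implicate dissection.

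Run that check first, and base the period comparison on fresh brains.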